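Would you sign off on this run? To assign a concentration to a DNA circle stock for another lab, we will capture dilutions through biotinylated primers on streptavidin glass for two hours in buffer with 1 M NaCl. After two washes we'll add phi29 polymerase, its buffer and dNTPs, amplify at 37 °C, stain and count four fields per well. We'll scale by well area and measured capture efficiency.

Your calculation contains an unstated conversion factor of one spot per molecule. Such a factor holds only while each molecule's signal is gathered in one place. Once it is dispersed, software overlooks the weak objects and divides the patchy ones.

With only enzyme, buffer and nucleotides, your products will spread over the glass into weak, irregular patches with multiple peaks. Neither of your corrections accounts for that. The stock would probably be labelled too dilute, and the other lab would inherit the error in everything calibrated against it.

So make one change before running. Have 15% PEG 4000 present throughout the two-hour amplification, using 15 µl of 50% stock per 50 µl and reducing the water to match. Keep dNTPs at 0.25 mM and polymerase at 0.2 U/µl. This brings you to about one bright, round spot per captured circle, far better than compaction oligonucleotides manage. Your washes can stay as they are, because the spots keep their shape without PEG. Assign the concentration from dilutions between roughly 1 fM and 10 pM, where counts are proportional to input.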